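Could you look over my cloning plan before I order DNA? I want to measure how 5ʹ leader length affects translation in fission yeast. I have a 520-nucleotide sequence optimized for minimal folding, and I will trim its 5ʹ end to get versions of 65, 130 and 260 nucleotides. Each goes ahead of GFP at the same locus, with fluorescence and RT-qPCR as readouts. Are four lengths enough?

Four will do for a first curve, but change the sequences before ordering. Minimizing folding can enrich short cytosine-rich motifs that repress initiation in budding yeast. Your longer versions would inherit more of them, which could inflate the apparent length cost severalfold. Trimming also gives every construct a different cap end, possibly altering recruitment.

Keep the first 45 nucleotides and the start codon context identical, and vary only the middle. Rerun the optimization with known repressive motifs and upstream start codons banned everywhere, junctions included. Lacking a motif list, ban adjacent cytosines, although that shortcut is untested. Reward varied short subsequences, and check each version's pairing probabilities within the whole mRNA.

Tabulate composition and motif counts by length, including adenine-rich tracts, which could hide a cost. Add an independently designed leader at one length, plus a cap-distant hairpin control for scanning. Map transcript starts, then compare fluorescence per mRNA.

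Budding yeast suggests roughly a twofold loss over this range, but that may not transfer. If your curve falls much further, flattens or rebounds, replace the suspect segment at constant length and measure again.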